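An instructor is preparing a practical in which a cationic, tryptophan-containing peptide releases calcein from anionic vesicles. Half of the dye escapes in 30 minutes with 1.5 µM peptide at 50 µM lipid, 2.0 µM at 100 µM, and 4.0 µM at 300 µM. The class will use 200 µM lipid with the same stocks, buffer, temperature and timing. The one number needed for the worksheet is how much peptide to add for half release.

The requested number is a dose for equal leakage, at a lipid concentration inside the measured range. Ordinary equi-activity analysis is suited to exactly that.

Trouble arises when a leakage fit is read as a measurement of binding. Its partition coefficient is only apparent and may be severalfold above one from tryptophan fluorescence, so a question about bound peptide would call for resolving spectra into free and bound bands. This worksheet uses leakage only to predict leakage, and the usual derivation can go ahead.

1. Divide the total peptide P into a free concentration F and a membrane share xL, where L is lipid concentration and x is the apparent amount bound per lipid. This gives P = F + xL.
2. Define the apparent partition coefficient as K = xW/F, with W the concentration of water. Substituting F = xW/K gives P = x(L + W/K).
3. Hold leakage at one half and treat x and K as constants. The expression becomes P = aL + b, with slope a = x and intercept b = xW/K. The prediction needs only a and b, whatever their physical meaning.
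4. Find the slope from the outer points. It is a = (4.0 − 1.5)/(300 − 50) = 0.010.
5. Find the intercept from the first point. It is b = 1.5 − 0.010 × 50 = 1.0 µM.
6. Check the remaining point. At 100 µM lipid the line predicts 2.0 µM, which agrees with the instructor's value.
7. Evaluate the line for the class. At 200 µM lipid, P = 0.010 × 200 + 1.0 = 3.0 µM.

The stocks, buffer, temperature and 30-minute endpoint are unchanged, so the calibration carries over, and no tryptophan spectra are needed. The worksheet should tell students to add peptide to a final concentration of 3.0 µM.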